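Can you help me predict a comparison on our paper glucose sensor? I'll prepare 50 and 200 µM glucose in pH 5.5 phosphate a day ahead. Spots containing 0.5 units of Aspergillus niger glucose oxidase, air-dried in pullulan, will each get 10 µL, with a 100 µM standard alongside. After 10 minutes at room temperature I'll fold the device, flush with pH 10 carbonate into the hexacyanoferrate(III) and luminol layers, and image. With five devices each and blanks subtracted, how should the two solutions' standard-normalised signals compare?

Let's follow the glucose. We load 0.5, 1 and 2 nmol for the low solution, standard and high solution. The enzyme uses only the beta anomer, but standing overnight brings the solutions to the same mixture, about 64% beta. Provided we make the standard ahead too, any alpha left behind is the same fraction everywhere.

Next the pullulan dissolves and releases the enzyme. We are far below its Michaelis constant, which is tens of millimolar, so conversion is proportional to glucose. Half a unit in 10 µL gives a rough reaction timescale of a minute, leaving room for drying losses. Could oxygen run out? Air-saturated liquid holds about 2.5 nmol in that volume, already more than our largest glucose load, and the thin spot takes up more from the air within the incubation.

Now we have peroxide, which could decompose through trace catalase or stay behind in the paper. At these concentrations, both losses should take roughly a fixed fraction, which cancels against the standard.

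Finally, the carbonate carries it to the luminol and hexacyanoferrate(III). These would compress the high signal if they ran short, but ordinary dried loadings comfortably exceed 2 nmol. Blank subtraction removes their peroxide-independent glow, and we just need an exposure that doesn't clip the brightest spot.

So we should see standard-normalised signals of about 0.5 for 50 µM and 2 for 200 µM, a roughly fourfold difference.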